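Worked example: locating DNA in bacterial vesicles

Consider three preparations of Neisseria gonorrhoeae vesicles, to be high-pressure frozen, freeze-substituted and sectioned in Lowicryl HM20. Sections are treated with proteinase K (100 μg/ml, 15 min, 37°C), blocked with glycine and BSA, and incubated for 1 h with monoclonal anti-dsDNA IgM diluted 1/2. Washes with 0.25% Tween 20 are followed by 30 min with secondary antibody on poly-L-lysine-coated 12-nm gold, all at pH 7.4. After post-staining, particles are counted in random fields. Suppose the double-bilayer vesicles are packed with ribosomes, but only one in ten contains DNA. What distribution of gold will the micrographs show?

The detail to notice is the poly-L-lysine on the gold. At pH 7.4 it is strongly positively charged, so the probe can bind polyanions without any help from an antibody. Ribosomes are roughly two-thirds RNA by mass, and proteinase K will expose more of that RNA at the section surface.

Would this binding be large enough to matter? Ribosomes fill the double-bilayer vesicles, whereas DNA occurs in only a tenth of them and is accessible only where the section surface cuts it. Even modest binding to RNA could therefore outweigh the true signal. Glycine quenches aldehydes, and BSA and Tween reduce general stickiness, but none reliably prevents a polycation from binding nucleic acid. The concentrated IgM might add background, although the gold would stick without it. Counting random fields in three preparations will simply reproduce the bias.

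We should therefore expect gold over many, probably most, of the ribosome-packed vesicles, including those without DNA, with some on negatively charged membranes and little on empty resin. The pattern will look convincingly selective, yet it will greatly overstate the fraction containing DNA.

To locate the DNA, use a conventional anti-IgM gold conjugate blocked with BSA or PEG, and titrate the primary antibody. Include sections with no primary, an irrelevant IgM, and DNase or RNase pretreatment. Genuine label should require anti-dsDNA, disappear after DNase and survive RNase.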